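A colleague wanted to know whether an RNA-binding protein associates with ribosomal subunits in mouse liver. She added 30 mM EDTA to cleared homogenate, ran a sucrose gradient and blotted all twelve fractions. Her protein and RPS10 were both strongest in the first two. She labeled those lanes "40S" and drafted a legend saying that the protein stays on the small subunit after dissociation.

Ribosomal proteins do not all remain on their subunits when magnesium is chelated. In human lysate, 30 mM EDTA seems to remove RPS10 almost entirely, sending it to the top of the gradient, and it also frees part of the RPLP0. Her "40S" lanes may therefore hold released protein and no subunits at all. The RPS10 observation comes from a single human cell line, so she needs to test it in liver.

She should first extract RNA from all twelve fractions and relabel the figure according to where 18S and 28S rRNA lie. A matched untreated gradient, mapped separately, will show whether RPS10 followed 18S beforehand and whether EDTA collapsed the polysomes and 80S peak. Intact 18S deeper in the treated gradient, with full-length RPS10 above it, would indicate release. Any replacement marker must follow 18S in her buffer.

The legend should be withdrawn unless her protein coincides with 18S. She should not claim the opposite either, because a real binding partner could have been removed by the same treatment.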